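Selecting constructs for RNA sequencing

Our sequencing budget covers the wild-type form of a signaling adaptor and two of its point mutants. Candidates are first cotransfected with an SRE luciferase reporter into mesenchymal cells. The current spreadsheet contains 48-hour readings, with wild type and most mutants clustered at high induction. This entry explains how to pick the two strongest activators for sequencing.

1. Set the 48-hour ranking aside. Overexpressed proteins can saturate the response, so a mutant with triple the activity may tie with wild type, leaving noise to decide what gets sequenced.
2. Repeat with lysis about 9 hours after the mix goes on. This matters most, because weaker activators have had less time to catch up. Use 100 ng each of adaptor and reporter plasmid per well in 24-well plates.
3. When material permits, add a 24-hour series, doubling adaptor plasmid from about 6 ng until the signal levels off. Balance total DNA with neutral plasmid. Low doses can expose gaps that high doses erase.
4. Express each signal relative to the neutral control harvested with it, then relative to wild type. Keep conditions separate, since averaging in plateau values shrinks real differences.
5. Rank only where signals are clearly above control and still climbing. The suggested hour rests on little evidence, so adjust it for these cells.
6. Blot matching wells before submitting the top two, because extra protein can mimic greater potency.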